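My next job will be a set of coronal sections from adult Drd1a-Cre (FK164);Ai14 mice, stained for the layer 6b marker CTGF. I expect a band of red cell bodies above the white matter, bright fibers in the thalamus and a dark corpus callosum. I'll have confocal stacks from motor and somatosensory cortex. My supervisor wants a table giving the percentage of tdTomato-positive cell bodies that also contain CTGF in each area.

Does anything in this table depend on the dark callosum? It would matter if I were going to say that these neurons send no axons across the midline. Ai14 can leave a pathway unseen in this line while showing others well, and a claim of absence would call for viral tracing.

But my denominator is red cell bodies, and my numerator is red cell bodies with CTGF. Neither changes with where the axons travel. The sections already provide what I need.

I'll outline comparable regions in the two areas and sample them at regular intervals. I'll mark somata in the tdTomato channel first, stepping through each stack so that I count each cell once. Then I'll turn on the CTGF channel and score those cells with one consistent criterion.

For each mouse and area, the percentage is 100 times the double-labeled count divided by the total tdTomato count. I'll give my supervisor those percentages, the raw counts and a summary across mice.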